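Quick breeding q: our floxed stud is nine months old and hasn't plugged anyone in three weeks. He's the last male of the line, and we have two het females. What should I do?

Put both het females with young, proven wild-type males of the same background now. They carry the allele, so the line is recoverable without him, and their fertility is the thing to protect. Half the pups should be hets, which you can intercross to get homozygotes.

1. Give the stud two fresh wild-type females, about eight to ten weeks old, in his own cage. Nine months isn't especially old for a male, and new partners often help. Choose females in estrus if you can.

2. Check plugs early each morning and weigh the females twice weekly, since plugs are easily missed. If your hets have been with him, check that they aren't already pregnant before moving them.

3. Ask the vet to look for obesity, penile injury or prolapse, and sore hindlimbs.

4. Contact your transgenic core this week. If he has produced nothing after another two weeks, or his health slips, arrange sperm freezing and IVF. Males that won't mate often have usable sperm, but collection is usually terminal, so flag his cage against routine culling.

If the females are also over about six months old, book the IVF straight away. Check whether the originating lab or a repository holds the line as a fallback, and freeze sperm from young carrier sons once you have them.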